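Removing a fungal protein's secretion signal is meant to keep it inside plant cells, where an immune receptor can detect it. An overlong removal can instead erase the response, possibly by sacrificing residues that stabilise the protein or allow recognition.

Restoring a sugar on HIV's envelope is meant to pick out antibodies against the spot it covers. It can also exclude antibodies that bind next door, which are then misassigned. Each tool changes more than its name suggests.

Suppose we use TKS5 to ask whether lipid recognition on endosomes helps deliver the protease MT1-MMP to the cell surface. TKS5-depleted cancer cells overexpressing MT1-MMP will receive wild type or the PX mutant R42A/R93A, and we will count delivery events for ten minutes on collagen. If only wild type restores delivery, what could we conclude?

A failed rescue reflects everything an alteration disrupts, and overlapping functions are seldom disrupted singly.

| Alteration | Intended loss | Additional loss |
|---|---|---|
| Signal removal | Secretion | Possibly stability or recognition |
| Restored sugar | One antibody site | Its neighbour |
| R42A/R93A | Lipid binding | MT1-MMP association |

We could therefore credit lipids with a partner's work. The result would show only that delivery needs an intact PX domain.

R42A alone eliminates detectable lipid binding, largely preserving MT1-MMP association and endosomal recruitment. R93A has the opposite profile. Their effects on delivery must be measured, so repeat the rescue with each at matched expression, checking lipid binding and co-immunoprecipitation. Because R42A also loses binding to the lipid that anchors TKS5 at the cell surface, implicate endosomal lipids only if it impairs delivery while still associating with MT1-MMP, and restoring its endosomal level with an added PI3P-binding module repairs the defect.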